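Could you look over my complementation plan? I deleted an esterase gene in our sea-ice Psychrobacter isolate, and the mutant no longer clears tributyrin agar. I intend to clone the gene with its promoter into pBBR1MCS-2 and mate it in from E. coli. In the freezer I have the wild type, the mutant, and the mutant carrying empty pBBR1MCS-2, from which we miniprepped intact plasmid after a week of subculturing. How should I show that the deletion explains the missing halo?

Go ahead with pBBR1MCS-2. It can fail to replicate in some Psychrobacter strains, and results differ between laboratories, so an untested recipient would call for a shuttle with a native Psychrobacter replicon, checked empty first. However, you recovered intact plasmid from this very mutant after repeated subculture, so your vector replicates and needs no replacement.

Clone the gene, verify the insert, mate it in and confirm the construct in purified transconjugants. Spot these on tributyrin agar beside the wild type and the empty-vector mutant. A halo restored by the gene, but not by the empty vector, supports your explanation.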